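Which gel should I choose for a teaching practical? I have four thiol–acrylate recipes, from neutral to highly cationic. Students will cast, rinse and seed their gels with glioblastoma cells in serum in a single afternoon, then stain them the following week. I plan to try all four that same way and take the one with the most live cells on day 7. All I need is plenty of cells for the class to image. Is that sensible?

Yes, rank the rinsed gels and take the winner. Prepare them exactly as the students will, seed all four recipes in one run with a plastic control, and count live and dead cells on day 7. Look at cell shape as well, since the class needs something worth imaging. The highly cationic recipe will probably come first.

Preparation becomes a problem when someone reads such a ranking as proof that cells need charge. For one glioblastoma line in serum on one family of these gels, several days of water dialysis followed by ethanol disinfection raises one-week live counts on neutral gels about tenfold, erasing the lead of highly charged gels. Why it does so is unknown. Anyone claiming a requirement for charge should compare both preparations.

Your students, however, will cast, rinse and seed in one afternoon, and you are making no claim about why a recipe wins. Your test matches the conditions of use, whatever lies behind the ranking. Go ahead as planned and put the best rinsed recipe in the handout.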